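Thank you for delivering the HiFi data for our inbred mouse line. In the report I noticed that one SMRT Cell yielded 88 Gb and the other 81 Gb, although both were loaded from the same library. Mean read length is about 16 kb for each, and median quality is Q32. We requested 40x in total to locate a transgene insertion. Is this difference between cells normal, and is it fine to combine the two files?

Yes, that difference is normal, and it is fine to combine the two files. Yields of 88 and 81 Gb differ by only about 8%, which is well within the usual variation between SMRT Cells loaded from the same library. It mostly reflects small differences in how many wells receive a productive molecule. The matching read lengths and Q32 median quality indicate that both cells performed well.

Together they provide 169 Gb, or roughly 62x coverage of a 2.7 Gb mouse genome, comfortably above the 40x you requested. Even if the insertion is hemizygous, you can expect about 30x on the chromosome carrying it.

You can merge unaligned BAM files with pbmerge, or simply concatenate FASTQ files, including gzipped ones. Read names include an identifier unique to each cell's run, so they will not clash. Alternatively, align each file separately and combine the results with samtools merge, using the same sample name for both.

To locate the insertion, add the full construct sequence, including the vector backbone, to the mouse reference as an extra contig. Align with pbmm2 or with minimap2 using the map-hifi preset, then look for reads that align partly to the construct and partly to a chromosome. These should cluster at the two junctions, which you can inspect in IGV. If the construct contains mouse sequence, such as a promoter, expect some misleading alignments at that sequence's native locus.

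Transgenes often integrate as tandem arrays longer than a single read, so you may see each junction without any read spanning the whole insertion. Comparing depth on the construct with genome-wide depth gives an estimate of copy number, allowing for zygosity. Check the flanks for deletions or rearrangements too, as these are common at integration sites. PCR across each junction will confirm the location and give you the basis for a genotyping assay.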